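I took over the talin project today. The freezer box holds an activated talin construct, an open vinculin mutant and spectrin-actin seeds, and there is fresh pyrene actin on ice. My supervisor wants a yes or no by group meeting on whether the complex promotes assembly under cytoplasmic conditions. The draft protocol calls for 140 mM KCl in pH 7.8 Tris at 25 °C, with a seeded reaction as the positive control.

A quick run of that draft could have me announcing "no" about a complex that works. Salt screens electrostatic binding, and in cool, alkaline buffer this nucleation disappears well short of cellular salt. It can nevertheless be strong at 100 mM KCl when the mixture is warm and neutral. The seeds would give me false reassurance, since they only show that the actin polymerizes.

First, and above all, I will set 37 °C, pH 7.0 and 100 mM KCl together, with 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT.

Second, I will switch to MOPS and adjust it warm, because Tris loses about 0.03 pH units per degree. I will prewarm the mix and put a probe in the cuvette.

Third, I will pilot actin alone at 1.5–2.5 µM, going lower if I cannot resolve the lag.

Fourth, I will compare actin alone, each protein and the complex, titrating vinculin through the low micromolar range. Each maximum slope gets divided by the actin-only value from identical conditions.

Fifth, I will repeat the comparison at 25 mM KCl, pH 7.8 and 20 °C. This is my real positive control. If both conditions fail, I will question the preparations and read the construct maps. Talin's autoinhibition must be released, beyond merely exposing vinculin-binding sites, and both of vinculin's head-tail contacts must be disrupted.

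Sixth, given a warm positive, I will raise KCl toward 150 mM while holding temperature and pH. I cannot assume that activity extends past 100 mM.

Finally, I will confirm nucleation by counting filaments in TIRF and measure capping separately, by elongation from about 100 pM seeds, since capping can outlast nucleation as salt rises. I will also repeat with profilin, expecting much less nucleation.

At the meeting I should say that the answer applies to active mutants, and that this design cannot separate temperature from pH.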